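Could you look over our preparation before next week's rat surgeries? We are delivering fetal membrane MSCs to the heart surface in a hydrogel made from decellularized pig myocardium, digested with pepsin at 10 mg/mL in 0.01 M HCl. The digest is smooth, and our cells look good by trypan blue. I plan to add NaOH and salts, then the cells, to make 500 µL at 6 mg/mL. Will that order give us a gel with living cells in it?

The detail that matters is that your carrier is a pepsin digest of collagen-rich matrix. It needs neutral pH to stop the enzyme's activity and to gel on warming, and it stays liquid while cold.

I would worry about your order with PuraMatrix. Base clumps that peptide and increases MSC death, and sonicating the clumps leaves a material that will not stay on a beating heart. You have none of that peptide, so neutralize first as planned.

1. Put 300 µL of digest on ice.
2. Add about 30 µL of cold 0.1 M NaOH gradually, mixing and checking until the pH reaches 7.4.
3. Add 40 µL of 10× phosphate-buffered saline, bring the volume to 400 µL with cold sterile water and recheck the pH.
4. Gently mix in your cells in 100 µL of medium, and keep the tube cold until use.

Before surgery, time gelation of an aliquot at 37 °C and stain it for dead cells. Allow that setting time at application, and confirm that labeled cells remain on the heart after closure.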